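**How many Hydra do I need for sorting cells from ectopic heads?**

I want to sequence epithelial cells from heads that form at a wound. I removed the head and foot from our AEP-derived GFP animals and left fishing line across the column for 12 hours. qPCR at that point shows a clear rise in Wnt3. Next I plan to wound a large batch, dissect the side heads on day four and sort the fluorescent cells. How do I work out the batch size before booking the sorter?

**Best answer**

First find out whether this line makes any side heads, because your yield could be zero. Basel and 105 form ectopic oral structures after this injury, but AEP does not. All three upregulate Wnt genes, so your qPCR confirms only a wound response.

Run a pilot with your reporter, its parental stock and Basel. Cut off the head and foot, immediately impale the middle of the column transversely, and withdraw the line after 12 hours. Include impaled intact animals as a negative control. Four days after injury, count ectopic tentacles per animal and record complete heads separately, since some responders grow only one tentacle.

If Basel responds and your stocks do not, a bigger batch is unlikely to help. Collect from Basel or 105, using a preparation that does not need GFP. Then calculate the minimum batch as the heads required divided by the fraction of pilot animals with a usable head, and add a margin for losses. Evidence on these strain differences is limited, so book the sorter once you have your own frequencies.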